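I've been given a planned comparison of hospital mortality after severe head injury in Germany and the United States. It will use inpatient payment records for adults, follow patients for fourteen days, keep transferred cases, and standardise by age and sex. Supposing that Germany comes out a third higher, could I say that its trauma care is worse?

Before interpreting anything, I should ask what a patient must pass through to reach my table. An upstream step can remove part of the target without leaving any sign downstream, and its label won't say what it removes. Marine biologists meet this when a coarse cartridge, meant to stop large plankton, also takes out many tiny bacteria, probably caught deep in its fibres. They find out by comparing input with recovery.

My cartridge is the label "inpatient". It sounds as though it excludes only minor injuries, but it may also exclude people who die during resuscitation. If that happens more in America, I would be blaming German care for fuller records. The effect is known for infarction, and for head injury I can only suspect it.

So I couldn't say that yet. Billing decides whether an early death is an admission or an outpatient visit, whatever case definition I use. I'll establish each country's practice and tabulate deaths by day of stay. If American arrival-day deaths look scarce, I'll add unadmitted emergency deaths with head injury listed first to both numerator and denominator. Failing access, I'll exclude same-day deaths and same-day survivors in both countries, and show the original and aligned ratios together.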